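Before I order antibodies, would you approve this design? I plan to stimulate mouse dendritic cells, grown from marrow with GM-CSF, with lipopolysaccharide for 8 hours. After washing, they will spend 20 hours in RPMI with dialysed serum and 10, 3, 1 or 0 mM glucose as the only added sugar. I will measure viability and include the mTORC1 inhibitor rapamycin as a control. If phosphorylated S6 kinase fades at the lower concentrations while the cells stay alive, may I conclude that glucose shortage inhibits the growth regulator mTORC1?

Yes. This kind of experiment misleads when galactose is supplied in place of glucose. In lipopolysaccharide-activated GM-CSF dendritic cells from mice, that swap leaves mTORC1 running and the energy sensor AMPK quiet, whereas lowering glucose activates AMPK and shuts mTORC1 down.

Your media contain no replacement sugar, so they test shortage itself. Phosphorylation of S6 kinase reports mTORC1 activity, and your rapamycin lane shows what full inhibition looks like. Order the antibodies, run the series as designed, and read a fall towards that lane as inhibition by glucose shortage.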